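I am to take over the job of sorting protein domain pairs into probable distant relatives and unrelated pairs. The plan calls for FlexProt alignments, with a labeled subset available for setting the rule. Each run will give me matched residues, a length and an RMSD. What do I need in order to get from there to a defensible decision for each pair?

I need a different RMSD. FlexProt's bending also shrinks the deviations between unrelated domains considerably, leaving its fitted value worse at telling the groups apart than a rigid one.

The matches are still useful, so I will save all N and drop the fragment movements. One Kabsch fit of those Cα atoms, as they sit in the input files, gives the RMSD I want. Low RMSD − mN will mean related. I will set m and the threshold to discard the most random decoys while losing no more than a tenth of known relatives.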